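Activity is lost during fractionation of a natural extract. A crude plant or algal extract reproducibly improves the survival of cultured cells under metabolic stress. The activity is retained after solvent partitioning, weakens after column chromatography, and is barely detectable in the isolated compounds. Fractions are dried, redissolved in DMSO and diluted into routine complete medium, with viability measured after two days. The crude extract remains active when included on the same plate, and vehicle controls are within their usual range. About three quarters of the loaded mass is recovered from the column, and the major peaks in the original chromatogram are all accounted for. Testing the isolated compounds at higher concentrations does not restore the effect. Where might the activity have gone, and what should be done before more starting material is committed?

Most likely the activity depends on two or more components that the column separated. A gradual decline with purification, which higher doses cannot reverse, fits this well. The partner could be a second active compound, or something that keeps the first soluble or protects it from oxidation.

Next likeliest is a minor or poorly detected compound, since lipids and other weak UV absorbers can be missed even when every major peak is recovered. The active material could also be in the quarter left on the column, or have degraded during drying.

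Use the material you have for the following tests.

1. Compare the column input with all fractions recombined in their original proportions. Dose by equivalents of starting extract, at about 0.5, 1 and 2 times the effective dose, to allow for losses.

2. On the same plate, include input that has only been exposed to the solvents, dried and redissolved. If it weakens, handling is responsible, so work in dim light, evaporate below 30 °C and store under nitrogen. Check for residue that DMSO leaves behind.

3. If the recombined pool works, test a few subpools alone and omit each in turn, including material between peaks. One that is necessary but inactive alone indicates cooperation. One that works alone, when its isolated compounds do not, probably holds an overlooked component.

4. If the pool fails but the handling control works, strip the column with methanol for silica, or isopropanol for reversed phase, and add the wash back. Restored activity indicates retention. Otherwise, suspect decomposition on the column and try Sephadex LH-20 or countercurrent chromatography.

5. Add the isolated compounds to a barely active dose of crude extract to reveal dependence on a partner. For greasy compounds, also try delivery on fatty-acid-free BSA, with a matched control, since they may precipitate in medium. Keep the serum lot constant.

Commit more material only once a small pilot recovers most of the activity. If every split loses it, use the simplest active fraction, standardised by LC-MS and bioassay.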